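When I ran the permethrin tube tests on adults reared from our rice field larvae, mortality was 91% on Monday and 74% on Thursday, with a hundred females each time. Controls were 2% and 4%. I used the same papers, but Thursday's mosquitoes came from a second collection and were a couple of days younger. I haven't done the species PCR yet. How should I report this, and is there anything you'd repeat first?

Report the two tests separately, as evidence of permethrin resistance in the sampled population, with species identification pending. Under WHO criteria, Monday's 91% indicates possible resistance (90 to 97%), while Thursday's 74% falls in the confirmed range (below 90%), provided the test met standard conditions. Both controls were below 5%, so no Abbott correction is needed.

You could write: "Mortality at 24 hours was 91% (95% CI 84 to 95%) and 74% (65 to 82%) in two separate larval collections, with 100 females per test and control mortalities of 2% and 4%." Add the collection dates, ages, concentration, paper batch, temperature and humidity. Avoid pooling them, because the gap is larger than sampling error would comfortably explain.

I would do the species PCR before repeating anything. The collections may differ in species composition, or one may be dominated by a few families. Identify both dead and surviving mosquitoes, ideally all of them, keeping them individually on silica and labelled by test and outcome. If mortality within each species is similar across days, the mixture explains the gap.

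Age is the other good candidate, since younger females generally tolerate pyrethroids better. If either batch was outside the standard three to five days, label that test as nonstandard. Paper wear is less likely, but check that they had not exceeded six uses, and see whether the room temperature differed.

Then repeat once with larvae from several spots across the fields, reared at similar density. Use 100 non-blood-fed females aged three to five days in four tubes, plus 50 controls, with a one-hour exposure on fresh papers at 27 ± 2 °C and about 75% humidity. Exposing a susceptible strain to the old papers will show whether they still work. If mortality is again below 98%, resistance is confirmed, and spare females are best spent on PBO pre-exposure and the 5× and 10× concentrations, which help guide net choice.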